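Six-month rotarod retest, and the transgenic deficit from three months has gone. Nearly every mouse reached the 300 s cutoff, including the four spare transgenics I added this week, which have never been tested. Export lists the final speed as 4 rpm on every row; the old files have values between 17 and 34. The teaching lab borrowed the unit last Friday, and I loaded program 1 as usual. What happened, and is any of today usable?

The rod almost certainly never accelerated. A final speed of 4 rpm on every row means it stayed at the starting speed, most likely because the teaching lab overwrote program 1 or left the unit in fixed-speed mode. Even impaired mice can walk at 4 rpm for five minutes, and your untested transgenics reaching cutoff argues against a practice effect.

To confirm, photograph the current settings, then run program 1 empty with a tape mark on the rod. At 4 rpm a turn takes 15 s, whereas halfway through a 4 to 40 rpm, 300 s ramp it should take under 3 s. If the settings are right but the rod stays slow, the unit needs servicing.

Today's latencies cannot tell you whether the deficit persists, or be compared with the three-month data. Keep the files and record the exclusion as an equipment setting error. Body weights are still good, and any mouse that fell repeatedly at 4 rpm deserves a health check.

For the repeat:

- Restore the exact three-month ramp and verify it with a stopwatch. If it wasn't recorded, plot final speed against latency from the old files: the intercept is the starting speed and the slope is the acceleration.
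- Retest in about three to seven days, matching the original time of day, trial number, rest intervals and, ideally, handler. That delay is negligible at six months.
- Give any mice that missed today an equivalent 4 rpm session, so that exposure is equal, and report it as extra habituation.
- Analyse the four spares separately, since they lack the three-month experience.

From now on, check the ramp on an empty run before each session, and look at the final speed after the first trial. Also warn anyone else who has used the unit since Friday.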